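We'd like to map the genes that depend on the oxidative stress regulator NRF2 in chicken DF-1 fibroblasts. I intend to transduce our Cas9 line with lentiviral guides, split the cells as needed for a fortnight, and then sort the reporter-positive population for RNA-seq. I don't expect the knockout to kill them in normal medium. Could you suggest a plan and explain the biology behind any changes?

Take your main sample four days after transduction. A fortnight may outlast the response: with Gata3 in mouse Hoxb8-FL progenitors, expression changes that are plain on days 3–5 can disappear from day 7. Different labs get different results, so treat this as something to look for in chicken cells.

Why it happens is unresolved. Reporter-positive populations are mixtures, and cells with a working gene may outgrow the knockouts. Alternatively, the knockouts may remain and compensate. You needn't choose between these ideas, because sampling early helps under either.

Sort part of each culture on day 4 and the rest on day 14, with safe-locus controls on both dates. Sequence the RNA and count frameshifts by deep sequencing. A response that shrinks along with the frameshift fraction points toward overgrowth. If it shrinks while that fraction is stable, verify that NRF2 protein is gone before inferring compensation. Check the protein too if nothing responds on either date.

Plan around day 4, and return to the fortnight only if the response keeps its full strength.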